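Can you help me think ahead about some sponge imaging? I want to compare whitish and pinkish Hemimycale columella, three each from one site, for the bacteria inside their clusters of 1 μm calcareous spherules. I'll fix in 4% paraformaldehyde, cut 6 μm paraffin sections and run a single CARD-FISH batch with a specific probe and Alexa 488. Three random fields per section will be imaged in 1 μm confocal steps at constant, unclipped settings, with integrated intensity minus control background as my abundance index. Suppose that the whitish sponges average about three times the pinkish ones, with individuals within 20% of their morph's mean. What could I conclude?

The comparison depends on a bacterium yielding about the same signal in either morph. Crowding could upset this, since tightly packed 1 μm cells overlap in the image. That would compromise counting, but integrated intensity adds their light whether or not they are resolved, and the detector is unclipped. Local tyramide depletion or quenching could dim dense clusters, but this would tend to shrink the advantage of the richer morph.

Colour is another difference that might not cancel, because pink pigment could absorb light or alter the background. However, dehydration and clearing remove much lipid-soluble pigment, and the path is only 6 μm. Losing two thirds of the signal that way is implausible, and background from control sections of each morph accounts for residual autofluorescence.

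Probe access through the calcareous coats, or ribosome content, could also differ between morphs despite processing in one batch. To explain the whole result, bacteria in pinkish sponges would consistently have to yield a third as much signal each. Nothing given suggests so large a difference for the same bacterium and host species at one site. If whiteness reflected thicker coats, poorer access would work against the observed result.

The reasonable conclusion is that whitish sponges at this site carry more of the target bacterium per volume of sectioned tissue, roughly threefold by this index. The groups are well separated, with the lowest whitish individual at least about twice the highest pinkish one. Enzymatic amplification makes the cell ratio approximate, and the association fits spherules contributing to whiteness without proving that they cause it.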